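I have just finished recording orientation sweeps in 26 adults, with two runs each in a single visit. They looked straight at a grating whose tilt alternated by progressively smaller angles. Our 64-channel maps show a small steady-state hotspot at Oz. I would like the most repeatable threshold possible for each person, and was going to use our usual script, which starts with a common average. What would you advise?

Re-reference to the mean of five sites, Oz, O1, O2, POz and Iz, once faulty channels are repaired. The result behaves like a Laplacian, keeping what is distinctive at your hotspot and cancelling the regional noise that a common average lets through. That cancellation can more than repay the lost signal, giving larger z-scores and more repeatable orientation thresholds.

For each person, analyze whichever electrode has the best mean z over the larger-angle half of the sweep. Never average the five traces, as they cancel. Run your usual script too, and compare between-run agreement.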